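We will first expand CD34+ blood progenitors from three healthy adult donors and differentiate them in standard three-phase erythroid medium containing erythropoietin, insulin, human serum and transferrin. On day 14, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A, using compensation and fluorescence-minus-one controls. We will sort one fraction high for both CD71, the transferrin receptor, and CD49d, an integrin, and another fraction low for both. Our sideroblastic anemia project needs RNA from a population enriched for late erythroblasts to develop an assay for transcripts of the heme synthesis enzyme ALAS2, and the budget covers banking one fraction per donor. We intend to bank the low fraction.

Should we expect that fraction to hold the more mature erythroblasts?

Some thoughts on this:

Both markers move in the direction you need. CD71 and CD49d are high on early erythroblasts and decline toward the orthochromatic stage, and a day 14 culture normally contains a mixture of stages. The question is whether anything else could put enough cells in the low gate to overturn that ordering.

CD71 responds to iron supply as well as maturity, and it continually cycles between the surface and endosomes as it takes up transferrin. Low staining alone could therefore reflect iron handling. Your two fractions share the same medium, though, and come from healthy donors with no treatment disturbing iron use. You also require low CD49d, which falls during terminal maturation and is not governed by the same iron feedback, so this is unlikely to mislead you.

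Cells are also beginning to enucleate by this point, producing reticulocytes that are low for both markers. Your nucleated gate excludes them, while glycophorin A excludes nonerythroid cells and very early progenitors. Expelled nuclei retain a thin membrane bearing glycophorin A, so some could be collected, but they are small, deteriorate quickly and carry little cytoplasmic RNA. They would not make the erythroblasts in that fraction any less mature.

Finally, late erythroblasts condense their nuclei and wind down transcription, so you should expect less RNA per cell than from the high fraction. ALAS2, however, is strongly induced during terminal differentiation, and its message remains abundant while the cells finish making hemoglobin. Its iron-responsive element chiefly controls translation, so that regulation should not deprive you of transcripts. For developing an assay, you need enrichment and ample target, and neither requires a pure stage or identical timing across donors.

Yes, you should expect the fraction low for both CD71 and CD49d to hold the more mature erythroblasts. I am quite sure of that ordering under these conditions, so bank the low fraction from each donor as you intended.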